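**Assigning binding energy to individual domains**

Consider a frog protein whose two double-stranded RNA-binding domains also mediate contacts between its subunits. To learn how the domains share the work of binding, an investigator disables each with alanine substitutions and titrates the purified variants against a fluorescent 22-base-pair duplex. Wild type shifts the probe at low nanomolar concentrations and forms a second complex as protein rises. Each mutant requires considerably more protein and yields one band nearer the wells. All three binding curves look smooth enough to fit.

A shifted band shows that RNA is bound, but not how many proteins are bound to it. In a self-associating protein, disabling a domain can produce a weaker yet larger complex, apparently through multimerization. Comparing the fitted constants then confounds RNA contacts with assembly.

Begin by running the variants together, using low and high wild-type concentrations as markers. Because charge and shape also influence migration, the essential test is gel filtration at three or more protein concentrations across the binding transition. A stationary peak suggests a defined complex, and a growing apparent mass suggests multimers. Immunoblot the fractions, include each component alone, and turn to light scattering if the composition remains uncertain.

The expression ΔΔG = RT ln[Kd(mutant)/Kd(wild type)] measures a domain's contribution only when stoichiometries match. When they differ, tabulate apparent constants with sizes and check against isolated domains or deletions confirmed as monomers.

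Even relatives differ: such mutations can enlarge TRBP complexes while leaving PACT complexes unchanged in size. The evidence is limited to recombinant proteins in vitro, so test each protein in its own binding buffer.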